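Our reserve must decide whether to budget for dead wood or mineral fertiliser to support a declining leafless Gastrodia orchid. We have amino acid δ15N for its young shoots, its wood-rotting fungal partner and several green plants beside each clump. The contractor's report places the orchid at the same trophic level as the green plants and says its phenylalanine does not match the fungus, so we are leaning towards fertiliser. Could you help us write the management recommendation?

Hold the fertiliser order, because both findings are expected in an orchid living on fungal organic nitrogen. Such a plant inherits the fungus's elevated glutamic acid δ15N almost unchanged, but its phenylalanine may become 10‰ or more heavier. This creates the mismatch and also erases the contrast from which trophic level is calculated.

Ask the contractor for four numbers per clump: orchid minus the local green-plant mean for each of those two amino acids, and orchid minus fungus for each. Fungal supply is supported when the first two are positive well beyond the variation among green plants, and the offset from the fungus is greater for phenylalanine.

If that pattern appears, recommend protecting the fungus and its wood supply. If it does not, report the nitrogen source as unresolved, since inorganic uptake can dilute the signal. Neither outcome shows that fertiliser would help or explains the decline.

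Few plant–fungus pairs underpin this interpretation, so compare it with bulk δ13C, δ15N and nitrogen concentration before committing the budget.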